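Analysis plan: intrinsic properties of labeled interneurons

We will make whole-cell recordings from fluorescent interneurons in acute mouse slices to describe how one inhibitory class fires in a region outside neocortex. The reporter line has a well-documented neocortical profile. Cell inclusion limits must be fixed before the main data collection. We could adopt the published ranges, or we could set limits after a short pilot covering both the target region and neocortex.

We will run the pilot, because a line can label cells with very different physiology in different regions. In young mice, G42 cells are fast-spiking in neocortex but have high resistance, broad spikes and strong adaptation in anterior piriform cortex. A similar shift in our line would make published limits exclude healthy cells.

The pilot will include about five labeled cells per region, taken from the same slices. Input resistance, spike width and maximum firing rate will determine the next step.

- If both groups agree with the literature, we will adopt the published ranges.
- If both depart from it, we will review technique, animal age and the line before continuing.
- If only the target region departs, we will derive limits from our own recordings and immunostain for the expected marker.

Agreement would not establish that the labeled cells are typical of their class. We will therefore compare their density and firing with local Cre-labeled cells, and report them under the reporter line's name unless that comparison supports a broader one.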